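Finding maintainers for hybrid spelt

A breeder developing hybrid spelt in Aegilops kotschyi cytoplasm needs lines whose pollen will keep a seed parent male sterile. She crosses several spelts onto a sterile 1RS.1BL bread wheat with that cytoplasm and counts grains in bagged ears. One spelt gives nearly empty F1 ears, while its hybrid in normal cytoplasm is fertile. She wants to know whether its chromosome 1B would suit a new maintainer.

The decision should wait for a backcross. Empty F1 ears suggest that the spelt lacks an effective Rf(multi) on 1BS, but they can also occur when the allele is fully functional. Fertility may then return during conversion and spoil the intended seed parent. The fertile comparison hybrid offers no assurance, since normal cytoplasm requires no restorer.

To test the chromosome, use the sterile F1 as female and the tester's 1RS.1BL maintainer as male. Identify progeny with one spelt 1B and one 1RS.1BL by banding or markers. Raise them with the sterile tester, normal-cytoplasm controls and plants carrying one dose of a proven restorer. Bag ears before flowering, then divide grains by spikelets for each plant.

A value near the single-dose standard, about 2, reveals a working restorer and rules out this 1B for maintenance. Such recovery is the likeliest result even though dosage has not increased. However, the behavior is known from few wheats, so each spelt needs its own test. Continued sterility should be verified in later backcrosses and against a second tester.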